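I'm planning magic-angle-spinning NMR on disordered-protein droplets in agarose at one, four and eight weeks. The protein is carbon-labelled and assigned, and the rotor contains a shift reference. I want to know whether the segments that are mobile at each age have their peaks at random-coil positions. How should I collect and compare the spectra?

Comparing samples of different ages can mislead when a signal's strength depends on something besides amount, because a change in that property looks like a change in quantity. INEPT, the standard experiment for mobile segments, can intensify and sharpen for weeks, probably through faster tumbling, although solid may form within hours and its cross-polarization signal may already have plateaued. Results vary between labs, so anyone measuring amounts should check, and model the two signals separately.

Your answer, however, lies in peak positions. Slower relaxation makes a peak taller and narrower without moving it.

Go ahead with ordinary INEPT-based proton–carbon spectra at one temperature. Reference each, pick the assigned peaks, and compare their alpha and beta carbon shifts with random-coil values.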